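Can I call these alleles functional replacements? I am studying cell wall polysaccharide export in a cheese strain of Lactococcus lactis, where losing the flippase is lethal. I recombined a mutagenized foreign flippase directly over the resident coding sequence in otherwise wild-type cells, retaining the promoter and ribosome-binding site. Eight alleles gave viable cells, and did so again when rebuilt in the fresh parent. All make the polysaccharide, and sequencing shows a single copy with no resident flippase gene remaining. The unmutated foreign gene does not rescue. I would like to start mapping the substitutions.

Yes, report that the eight alleles support growth in place of the native flippase, and start mapping.

The time to hesitate is when selection was done with the pathway's initiating enzyme on an inducible promoter. That arrangement can let a feeble flippase keep cells alive, and such hits often fail under native control. Even nearly normal polymer output from that host is poor reassurance if it was measured with the efficient native flippase. Those hits need another growth test in a strain with native pathway expression.

You made a single-copy replacement in otherwise wild-type cells. Pathway entry and gene dosage were therefore native throughout, and your alleles have already survived the conditions you are making a claim about. A second background would only repeat that test. Rebuilding the strains ties rescue to the alleles, and detecting the polysaccharide shows that the pathway still runs.

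Describe polymer per cell mass, colony size and cell shape relative to the parent, as you would for any mutant. Those measurements will tell you how complete each replacement is.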